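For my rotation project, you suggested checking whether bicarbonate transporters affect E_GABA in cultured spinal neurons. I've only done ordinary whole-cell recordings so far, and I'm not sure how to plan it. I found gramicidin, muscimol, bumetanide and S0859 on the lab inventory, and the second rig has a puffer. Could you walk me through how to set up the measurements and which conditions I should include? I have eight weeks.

Use gramicidin perforated patch, which preserves intracellular chloride, but don't build the project around S0859. At 50 µM it can abolish GABA-A responses within minutes, leaving no current to measure.

Make fresh gramicidin stock in DMSO, dilute to about 20 to 50 µg/mL in high KCl internal and sonicate. Fill the tip with gramicidin-free solution, seal, and allow 20 to 40 minutes for access to settle below about 50 MΩ. A sudden E_GABA jump towards 0 mV means rupture, so discard that cell.

With TTX and glutamate blockers present, puff 10 to 30 µM muscimol for 20 to 50 ms every 30 seconds, holding at potentials from -90 to -40 mV. Subtract baseline current, correct for series resistance and find the zero crossing. The slope gives conductance.

Ask now about NBCe1 knockdown, the cleaner test, and compare it with scrambled controls in CO2/bicarbonate saline and HEPES. Bicarbonate permeates GABA-A receptors, so compare treatments within each buffer. Include 10 µM bumetanide as a positive control, which should shift E_GABA negative in young neurons.

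The block is uncertain at lower doses and in spinal neurons, so pilot 30 µM S0859 in whole-cell mode, recording baseline and 10 to 15 minutes of drug or matched DMSO. Continue with gramicidin only if conductance holds. Treat any shift as provisional without knockdown, and suspect off-target effects if it persists in HEPES.

Spend two weeks learning and piloting, four collecting and two on repeats and analysis. Aim for eight cells per condition across three cultures of matched age, since E_GABA falls with maturation, and book those platings now. If time runs short, prioritise knockdown versus control in bicarbonate. Without knockdown, bicarbonate versus HEPES is a workable project, though it won't identify a transporter.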